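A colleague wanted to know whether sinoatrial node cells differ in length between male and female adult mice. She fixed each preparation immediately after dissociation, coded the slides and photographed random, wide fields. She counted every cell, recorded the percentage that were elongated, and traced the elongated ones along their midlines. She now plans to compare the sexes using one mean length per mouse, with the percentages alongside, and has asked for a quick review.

Her plan is sound, and she should go ahead.

Shape needs extra attention when these cells are kept in culture. Over about 40 hours they tend to shorten and round up, even in 10 mM butanedione monoxime (BDM), while a few continue to look fresh. That situation calls for 20 µM (S)-nitro-blebbistatin, which preserves both length and spindle fraction. Results differ among laboratories, so anyone culturing the cells should check whole fields in their own dishes.

Her cells, however, were fixed immediately after dissociation. They spent no time in culture, so deterioration in culture cannot have affected their lengths. She has no need for a supplement comparison or a second time point.

She can average the midline lengths within each mouse and report the difference between the sexes with a confidence interval, stating that rounded cells were excluded from the lengths. Beside it belongs the percentage she already has, calculated as 100 × elongated cells / all cells. Her existing images are sufficient for both measurements.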